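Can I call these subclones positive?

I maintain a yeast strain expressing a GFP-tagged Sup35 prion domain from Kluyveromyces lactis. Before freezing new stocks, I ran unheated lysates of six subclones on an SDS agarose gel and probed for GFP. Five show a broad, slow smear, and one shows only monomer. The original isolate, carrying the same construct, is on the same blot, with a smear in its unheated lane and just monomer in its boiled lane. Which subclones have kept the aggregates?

Best answer: The five with smears have kept them, and you can go ahead and freeze those.

A prion domain from another species does deserve a moment's thought. When nobody knows how a construct behaves, an unheated lane can mislead, because some very resistant amyloids move into agarose only once they have been boiled. Others migrate but never fully dissolve. With such an unknown, you would run every lysate both ways and accept a smear in either lane.

Your original isolate settles that question. It shows that polymers of this exact construct enter the gel at room temperature and fall apart on boiling. Subclones that inherited those polymers should therefore reveal them in the lanes you already have, and there is no reason to repeat the set with heating.

Record the sixth as having no detectable SDS-resistant polymer under these growth conditions. Its monomer band shows that the fusion was expressed and reached the membrane, so the ordinary interpretation is that it lost the prion.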